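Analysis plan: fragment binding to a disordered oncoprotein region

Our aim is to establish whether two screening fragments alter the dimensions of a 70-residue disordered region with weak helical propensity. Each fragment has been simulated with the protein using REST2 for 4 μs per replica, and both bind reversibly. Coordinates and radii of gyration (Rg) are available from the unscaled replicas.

Reference. We will add a protein-only (apo) run of comparable length with the same force field, box and temperature ladder. Unbound frames will not substitute for it, because they can exceed apo by about 1 Å while appearing converged, producing spurious compaction.

Size. Frames with any protein–fragment heavy-atom pair within 6 Å will count as bound. The primary outcome is Rg(bound) − Rg(apo), with blocking errors combined in quadrature. All frames minus apo will give the net effect.

Diagnostic. Because the unbound offset is poorly characterised across proteins, we will report it. If it rivals the bound–unbound gap, that gap will not count as compaction.

Helicity. Compact helical states may become more populated at unchanged mean size. We will therefore map −RT ln P(Rg, Sα), where Sα smoothly counts helical six-residue windows. We will compare apo and bound populations with Sα beyond a threshold just above the main apo minimum and Rg within the compact basin, varying both thresholds. Any shifts will be presented as force-field predictions.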